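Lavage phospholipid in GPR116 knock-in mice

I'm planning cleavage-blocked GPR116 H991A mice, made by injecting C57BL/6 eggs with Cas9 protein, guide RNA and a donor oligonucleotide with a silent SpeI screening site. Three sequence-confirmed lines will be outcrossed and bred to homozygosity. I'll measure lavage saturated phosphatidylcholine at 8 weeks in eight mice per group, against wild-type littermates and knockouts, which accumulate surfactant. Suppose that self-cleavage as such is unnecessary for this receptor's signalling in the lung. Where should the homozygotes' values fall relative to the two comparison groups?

Let's draw the cleavage site first. The trick of replacing histidine with alanine comes from other GAIN-domain receptors, and relies on a histidine two residues before the cut helping to activate the attacking threonine or serine. GPR116 has that conventional arrangement. H991 also lies upstream of the cut, so we block cleavage while leaving the tethered agonist sequence intact.

The method further assumes that the uncleaved protein is made, folds and reaches the surface. Could our edit fail there and mimic a knockout? Some cleavage-site mutations do impair trafficking, and even a silent restriction site can occasionally disturb splicing. Three outcrossed lines protect us against stray Cas9 damage, but they all share the intended changes. Still, cleavage is not a general requirement for adhesion receptors to reach the surface, and this is a single substitution expressed from the native locus. Surfactant accumulation from GPR116 loss is essentially recessive, so we would probably need to lose well over half the functional receptor to approach the knockout. Nothing here points to damage on that scale.

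Then we have the readout. Lavage saturated phosphatidylcholine is an established measure of the mouse airspace surfactant pool, and relies on reasonably consistent recovery. Recovery varies, but knockouts accumulate a severalfold excess by young adulthood, so at eight weeks the comparison groups should be well separated.

If cleavage as such is unnecessary, we therefore expect homozygotes from all three lines to sit at or near their wild-type littermates, well below the knockouts. A lung immunoblot confirming that the GAIN site is uncleaved would complete that argument. If values came out high instead, we would check receptor abundance and surface localisation in type II cells before concluding that cleavage is required.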